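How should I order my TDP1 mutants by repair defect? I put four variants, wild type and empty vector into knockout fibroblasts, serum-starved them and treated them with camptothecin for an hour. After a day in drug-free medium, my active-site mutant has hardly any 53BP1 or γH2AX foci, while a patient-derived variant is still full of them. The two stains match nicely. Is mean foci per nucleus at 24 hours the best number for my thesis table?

A table built on those counts could list your most defective mutant as your mildest. Some genotypes can lose their foci with double-strand breaks still present, while others keep signaling. Matching stains do not exclude this, because 53BP1 accumulation depends on the same pathway as γH2AX.

Base the table on neutral comets from all six lines. The active-site mutant is the one you can least afford to skip.

Begin with 25 µM camptothecin for one hour and adjust until tails are obvious without saturating. Harvest starved cells before treatment, at washout and after 24 hours of serum-free recovery, pairing treated samples with vehicle. Fix coverslips for foci at identical doses and times. Embed the harvested cells in agarose, lyse them, and run the slides for one hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Keep apoptotic-looking comets in a separate category, as dying cells fragment their DNA too.

Do this at least three independent times, calculating for each:

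E(t) = treated mean tail moment − vehicle mean tail moment.

Your ranking number is E(24). Put E(24)/E(0) beside it as the fraction remaining, and tie lines you cannot separate. Look at the active-site mutant against empty vector, because a dead enzyme may get in the way of backup repair.

Settle conflicts by premature chromosome condensation. Fuse about five recovered cells per mitotic cell in 50% polyethylene glycol, hold for one hour at 37 °C with demecolcine, then spread, Giemsa-stain and count fragments in excess of untreated cells. If tails and fragments outlast the foci, write that unrepaired breaks went undetected by foci.

How often this happens is unknown, and faulty signaling is an unproven explanation, so there is no correction factor for your existing counts.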